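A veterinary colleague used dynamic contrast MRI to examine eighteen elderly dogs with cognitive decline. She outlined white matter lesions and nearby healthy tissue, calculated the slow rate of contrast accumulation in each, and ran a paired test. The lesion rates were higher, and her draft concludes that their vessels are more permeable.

Her test establishes greater leakage per tissue volume, but a Patlak slope depends on vessel area as well as permeability. She should report each region's plasma volume (vp) and fit `PS ~ region` and `PS ~ region + vp`, where PS is the slope, with regions repeated within dogs. Both contrasts belong in the paper. Human findings on lesion and rim vp are inconsistent, so she must check the direction in dogs. Should adjustment erase the effect, her hypothesis could still hold, since fewer, wider vessels can contain more plasma while offering less wall.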